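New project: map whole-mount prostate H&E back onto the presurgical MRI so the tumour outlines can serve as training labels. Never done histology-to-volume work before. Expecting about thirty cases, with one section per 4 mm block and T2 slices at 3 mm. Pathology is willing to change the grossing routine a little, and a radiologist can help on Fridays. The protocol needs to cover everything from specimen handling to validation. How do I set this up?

Build the protocol around a patient-specific 3D-printed mould, so the specimen is cut in the MRI plane and registration becomes mostly a 2D problem. Pilot three cases first.

Segment the prostate on T2 before surgery and print the mould with slots every 4 mm, parallel to the axial slices. Ink the sides differently, remove the seminal vesicles, fix for 24 to 48 hours and slice in the mould. Photograph every block, always section the same face, record trimming depth and ask pathology to keep the apex and base transverse as far as margin assessment allows. Without a printer, use agar embedding and a slicing guide.

Have the pathologist outline tumour on scanned slides. Match each section by depth to the nearest T2 slice, with Friday confirmation from the radiologist, recording the mismatch of up to 1.5 mm. In 3D Slicer, use affine registration to absorb shrinkage, then a gentle spline guided by the capsule, urethra and zonal boundary. Never align on the tumour, which would bias labels towards MRI-visible disease. RAPSODI is an open-source alternative if you want more automation.

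Validate on unused landmarks, such as cysts and nodules, aiming for five to ten per case, with a second reader on a subset. Errors of 2 to 3 mm are realistic. For training, mark a border of that width as uncertain, and leave unmatched MRI slices unlabelled so they aren't learned as benign.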